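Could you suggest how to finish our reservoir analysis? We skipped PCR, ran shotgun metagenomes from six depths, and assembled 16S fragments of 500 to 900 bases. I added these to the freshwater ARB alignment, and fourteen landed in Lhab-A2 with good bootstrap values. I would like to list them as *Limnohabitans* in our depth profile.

Hold off, because Lhab-A2 appears to contain *Polaromonas* relatives alongside true *Limnohabitans*. Assembled fragments inherit reference alignment errors just as amplicons do, and bootstrapping cannot detect those errors.

Export references from across the tribe, and add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus. Strip the gaps and realign everything, including your fragments, with MAFFT. Build trees with the references intact, then with all sequences cut to each fragment's region. List a fragment as *Limnohabitans* only if both support that placement. Otherwise, write "Comamonadaceae, Lhab-A2".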